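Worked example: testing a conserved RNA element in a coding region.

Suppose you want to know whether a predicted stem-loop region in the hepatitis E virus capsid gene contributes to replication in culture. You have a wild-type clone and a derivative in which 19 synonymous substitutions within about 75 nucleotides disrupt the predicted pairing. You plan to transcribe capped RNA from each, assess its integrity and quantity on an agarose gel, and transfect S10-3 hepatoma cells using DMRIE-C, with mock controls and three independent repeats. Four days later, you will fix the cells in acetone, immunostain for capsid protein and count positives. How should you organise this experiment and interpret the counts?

Run wild type, mutant and mock side by side in each repeat, using equal amounts of intact RNA and the same batch of cells. Count coded wells, and express the mutant's percentage of positive cells relative to its matched wild type. A large, consistent drop means that the region contributes to replication through its RNA sequence or structure. Similar counts mean that it is largely dispensable in this assay.

This works because capsid protein is translated from a subgenomic RNA made only during replication. Spread in these cultures is limited, so positives mainly represent transfected cells in which replication got going. The mock sets the staining threshold, and the three transfections are your replicates.

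Could the new sequence simply be fragile, or hard to transcribe or translate? Poor transcription or degraded starting RNA would show on the gel. The substitutions affect about 0.3% of a 7.2 kb genome that already has abundant unpaired sites for RNases, so they are unlikely to change its general susceptibility much. They also alter at most 19 of about 660 capsid codons and no amino acids. A modest codon effect might dim the staining, but would hardly turn most positive cells negative.

You can therefore read a marked loss of positives as evidence for a functional RNA element. Restoring the pairing with compensatory changes would then test whether the stem itself is the feature that matters.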